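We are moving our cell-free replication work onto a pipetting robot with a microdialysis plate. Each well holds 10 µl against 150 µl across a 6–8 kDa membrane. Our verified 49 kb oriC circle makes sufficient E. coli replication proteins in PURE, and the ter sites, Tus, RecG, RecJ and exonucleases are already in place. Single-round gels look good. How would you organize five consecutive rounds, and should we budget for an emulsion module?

Hold off on the module. The argument for emulsions assumes that small, fast-replicating circles are already present or will inevitably appear. They probably arise during incubation when large circles break and rejoin, so limiting that process can preserve yours in an undivided well.

Prepare both robot reservoirs so that the reaction and feeding buffer each contain 8% (w/v) dextran 200,000 throughout. Check pipetting accuracy, since the solutions are viscous. Start at 50 pM and shake for nine hours at 37°C. Reserve a row without dextran for at least three rounds, because one round may reveal nothing.

At each pause, dilute a sample fivefold into replication buffer with supercoiling and repair enzymes and RNase A. After 15 minutes at 37°C, quantify intact supercoils against standards on 0.5% agarose. Program each well's output-to-input ratio as its next dilution, and sum the log2 ratios for doublings.

Look for level yields without growing lower bands, then sequence for origin changes. Support extends only to short runs, so reconsider compartments if byproducts accumulate or you lengthen the campaign.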